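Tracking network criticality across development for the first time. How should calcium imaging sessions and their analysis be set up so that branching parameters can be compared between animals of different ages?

Keep acquisition and analysis identical across ages, and measure the things that development changes anyway, especially behavioural state, cell density and indicator expression. Assuming mouse cortex, I'd set it up like this:

1. Use about six to eight animals per age from at least three litters, with ages interleaved across imaging days. Separate cohorts are simplest. Longitudinal imaging is better for individual trajectories, but skull growth makes it difficult in pups.
2. Use one indicator, preferably a fast one such as GCaMP6f or jGCaMP8m. A transgenic line avoids variable injections, though you should check expression at the youngest age. With virus, keep the expression interval as similar as possible.
3. Image the same area and layer at about 30 Hz for 20 to 30 minutes, aiming for a few hundred cells at every age. Long recordings matter most in young animals, whose events are infrequent.
4. Avoid anaesthesia, keep pups at nest temperature, and record movement and ideally EMG. Compare matched states, since pups sleep much more.
5. Apply the same motion correction, neuropil subtraction and deconvolution pipeline, checking the indicator decay at each age. Leftover calcium decay can masquerade as network persistence.
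6. Estimate m by multistep regression on summed deconvolved activity, for example with the mrestimator Python package. Fit an exponential with free amplitude and an offset, over a common lag range covering several of the longest decay times. Report the timescale too, tau = -bin width / ln(m), because m depends on bin width.
7. Match cell counts. Summing a small, fixed set of cells into imaging frames can bias even multistep estimates downward, so ages with fewer cells can look less critical. Plot m against count using random subsets, then average repeated draws at one common count where the curves level off. That count varies, but provisionally allow 125 or more. Report any animals excluded for falling short, and check that the age effect holds at other counts.
8. Repeat with each cell's trace independently shifted in time, which shows how much of the decay comes from single cells alone. Use animals as replicates and account for litter.

Pilot the youngest and oldest ages first and inspect the slope against lag plots. Early activity often comes in bursts driven by the sensory periphery, and if an exponential doesn't fit, compare burst rate, duration and participation instead.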